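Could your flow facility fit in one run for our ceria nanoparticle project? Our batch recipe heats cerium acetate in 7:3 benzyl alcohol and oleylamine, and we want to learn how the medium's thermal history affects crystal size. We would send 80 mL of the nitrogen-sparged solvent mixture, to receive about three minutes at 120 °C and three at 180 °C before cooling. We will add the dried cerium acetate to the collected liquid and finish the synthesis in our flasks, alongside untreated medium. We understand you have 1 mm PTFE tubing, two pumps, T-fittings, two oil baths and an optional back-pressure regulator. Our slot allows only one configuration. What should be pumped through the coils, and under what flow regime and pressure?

Start with what will actually be in the tubing. The cerium acetate goes in afterwards, so we are heating only two miscible liquids. No crystals can form on the walls, which removes the usual reason for carrying droplets in an inert oil.

Would segmentation still help with timing? At 1 mL per minute, three minutes requires 3 mL, or about 3.8 metres of tubing per bath. Flow will be laminar, with the centre moving fastest. If the passage lasted only seconds, both that spread and the warming time would matter. Over three minutes, however, molecules diffuse across the bore enough to narrow the spread to roughly half a minute, and warming should take around ten seconds. That is adequate for comparing treated with untreated medium, whereas a carrier oil could contaminate just the treated sample.

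Now consider temperature. Near 205 °C, benzyl alcohol would approach boiling and we would want back pressure. At 180 °C, diluted with much less volatile oleylamine, it has a reasonable margin. A wet mixture could bubble, but traces of water should stay dissolved. The coils themselves should need well under a bar to drive the flow, and adding pressure would only load the hot, softened PTFE.

Oxygen deserves a thought, because it passes through hot PTFE and could produce benzaldehyde, which reacts with the amine. Over hours, that might change the medium considerably. Over six minutes I expect only slight oxidation, although it remains a possible contributor to any small size difference. Nitrogen slugs would not seal the wall, and their expansion and uptake of vapour would make the timing less certain.

I would therefore pump your sparged mixture alone, as one continuous laminar stream at 1 mL per minute, through the 120 °C and 180 °C coils in series and a short cooling length. Use one pump and an outlet at atmospheric pressure, with no regulator. Allow about ninety minutes. Start with dry, nitrogen-flushed tubing, and keep the feed and receiver under nitrogen. I am confident this will deliver the intended heating, whether or not crystal size responds.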